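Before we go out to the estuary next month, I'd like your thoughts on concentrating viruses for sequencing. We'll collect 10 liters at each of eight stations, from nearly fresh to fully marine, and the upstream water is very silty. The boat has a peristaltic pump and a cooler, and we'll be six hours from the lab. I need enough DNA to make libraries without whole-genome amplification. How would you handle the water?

I'd prefilter and use iron chloride flocculation on the boat. It needs only your pump and filter holders, and the filters travel well chilled. Ten liters of estuarine water should usually give enough DNA for a low-input library kit needing 1 to 10 ng.

Pass the water through a coarse mesh, a 3 to 5 µm cartridge and then a 0.22 µm capsule or 142 mm membrane. Upstream, let it settle for 30 to 60 minutes first and bring plenty of spare filters. Freeze some silt and the prefilters, since they retain attached and giant viruses.

Add 1 mL of iron stock (4.83 g ferric chloride hexahydrate per 100 mL) per 10 liters of filtrate, giving 1 mg iron per liter. Shake hard and leave for an hour while you move stations. Collect the floc on 142 mm, 0.8 to 1 µm polycarbonate membranes, and keep them damp, dark and at 4 °C.

In the lab, rotate the filters overnight in the cold in about 10 mL of freshly made 0.2 M ascorbate, 0.1 M EDTA and 0.2 M magnesium chloride, at pH 6 to 6.5. Treat with DNase, inactivate it, concentrate on a 100 kDa spin filter and extract. Include an inhibitor removal step for upstream humics, and quantify by Qubit. Standard libraries mostly miss single-stranded DNA viruses, so choose a compatible kit if those matter.

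The main uncertainty is the fresh end, where flocculation is less predictable. Before the trip, run upstream water all the way through to DNA, with a known phage spiked in to measure recovery. If it's poor, check that the pH is near 7.5 to 8 and try 5 to 10 mg iron per liter. Failing that, bring chilled filtrate back for 100 kDa tangential flow filtration, which is slower but also better if you want infectious viruses. Use the same method at all eight stations so it isn't confounded with salinity, and process a blank alongside.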